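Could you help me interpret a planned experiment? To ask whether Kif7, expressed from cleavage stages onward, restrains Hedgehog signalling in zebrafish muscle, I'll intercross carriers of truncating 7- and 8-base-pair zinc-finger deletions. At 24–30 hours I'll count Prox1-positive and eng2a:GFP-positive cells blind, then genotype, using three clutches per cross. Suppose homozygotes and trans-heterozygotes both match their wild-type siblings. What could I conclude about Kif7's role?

You could conclude only that zygotic Kif7 is dispensable for these cell fates at this stage. Kif7 could still be an important restraint on Hedgehog signalling.

Every mutant embryo has a heterozygous mother, and expression during cleavage, before the main onset of zygotic transcription, indicates maternally deposited mRNA. Hedgehog specifies these muscle cells within the first day, early enough for protein made from that normal message to cover the loss. Both alleles and all clutches share this limitation.

Raise homozygotes and, if they are fertile, cross mutant females to carrier males. Extra Prox1-positive or eng2a:GFP-positive cells in the maternal-zygotic mutants, compared with heterozygous siblings and wild types, would reveal the restraining role.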